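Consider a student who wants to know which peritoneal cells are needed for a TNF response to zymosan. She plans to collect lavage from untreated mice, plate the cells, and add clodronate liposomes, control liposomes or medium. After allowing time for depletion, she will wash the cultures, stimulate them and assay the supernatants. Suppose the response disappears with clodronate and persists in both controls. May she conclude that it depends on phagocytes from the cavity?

The interpretation of a depletion experiment depends on which cells the reagent can reach. When liposomes are injected into a living mouse, that reach extends beyond the peritoneal space. A single 0.0625 mg dose of the Liposoma preparation strips a C57BL/6 liver of most Kupffer cells by the next day. Such experiments call for sampling other tissues and for separate evidence before an outcome is assigned to the cavity.

In this example, the liposomes are added after the cells have left the animal. The wells contain neither liver nor omentum, and every cell exposed came from the lavage. Examining the donors' organs would contribute nothing.

Ordinary culture controls are sufficient. The student should plate equal cell numbers, include unstimulated wells, confirm that macrophages are lost while nonphagocytic cells remain viable, and repeat with separate donors. The control liposomes account for effects of the lipid itself. With those in place, she should proceed as planned and report that the TNF response of these cultures requires cavity phagocytes.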